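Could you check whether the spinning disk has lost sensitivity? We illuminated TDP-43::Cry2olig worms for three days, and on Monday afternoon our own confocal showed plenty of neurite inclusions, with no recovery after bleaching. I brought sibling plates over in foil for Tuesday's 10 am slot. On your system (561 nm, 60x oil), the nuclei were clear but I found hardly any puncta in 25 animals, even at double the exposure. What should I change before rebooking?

Most likely the inclusions dissolved overnight in the foil. In worm neurons, TDP-43::Cry2olig inclusions can stay immobile for hours in darkness yet disappear after roughly half a day, leaving mainly nuclear signal. A brief bleaching test can't detect such slow loss. Clear nuclei also argue against a major sensitivity loss.

This may not hold for every strain, so before rebooking, image induced worms on your confocal, foil them overnight and reimage with identical settings.

- If the puncta disappear, time the illumination to end just before your slot, bringing the LEDs if necessary. Start imaging promptly and finish within six hours, until you've measured their lifetime.
- If they persist, bring a slide you've just confirmed is positive, and take 0.3 µm z-steps through neurites nearest the coverslip. Let the nuclei saturate on the display, since autoscaling hides faint puncta.

If that slide also looks empty here, we should check the 561 nm power and image reference beads.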